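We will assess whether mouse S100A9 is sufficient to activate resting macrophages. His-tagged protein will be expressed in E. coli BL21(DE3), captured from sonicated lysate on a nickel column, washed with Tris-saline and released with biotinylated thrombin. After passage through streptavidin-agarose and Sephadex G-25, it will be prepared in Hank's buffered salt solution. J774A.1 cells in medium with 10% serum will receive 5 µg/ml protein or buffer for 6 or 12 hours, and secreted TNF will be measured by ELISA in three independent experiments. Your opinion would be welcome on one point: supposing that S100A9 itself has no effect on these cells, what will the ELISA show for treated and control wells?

Imagine that the buffer wells stay quiet, the treated wells respond in all three experiments, and the conclusion is still wrong. The cause would be something that travels with the protein but is absent from the buffer, and the main candidate is E. coli endotoxin.

Sonication releases abundant lipopolysaccharide, and none of your steps reliably removes it. A Tris-saline wash leaves some associated with the protein and resin, streptavidin-agarose captures the thrombin, and G-25 passes endotoxin aggregates in the void volume alongside S100A9. J774A.1 cells respond to roughly 0.1 to 1 ng/ml, helped by the LPS-binding protein in serum. At your dose, that requires only 0.02 to 0.2 ng per microgram of protein, which a preparation like this is likely to exceed.

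Residual thrombin is another possible stimulus, but most will have been captured, and traces are weak TNF inducers that serum inhibitors will largely neutralise.

Even with inactive S100A9, I would therefore expect substantial TNF in treated wells at both 6 and 12 hours, plausibly in the ng/ml range, with controls near baseline. It would look just like activation by your protein. Add an endotoxin removal step, such as a Triton X-114 column wash followed by thorough detergent removal, and measure what remains, aiming below roughly 0.05 EU/ml in the well. Include a mock purification from empty-vector bacteria, and compare polymyxin B and protease treatments of your protein with identically treated LPS. Blocking TLR4 would not settle the matter, because it is also a proposed S100A9 receptor.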